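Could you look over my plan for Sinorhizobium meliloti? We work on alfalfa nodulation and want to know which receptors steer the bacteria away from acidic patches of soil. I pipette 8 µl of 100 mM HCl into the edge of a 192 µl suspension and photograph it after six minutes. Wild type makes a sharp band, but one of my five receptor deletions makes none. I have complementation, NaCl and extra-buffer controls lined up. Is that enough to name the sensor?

Most people would run those controls and name the receptor. All three could pass with the assignment still wrong, because none separates the gradient from background pH. Your dose may acidify the entire suspension, and a mutant that cannot band there might flee local acid perfectly well.

1. Calculate the mixed dose as stock concentration × added volume / total volume. Yours is 4 mM. Titrate fresh and spent medium to find the resulting pH.
2. Most importantly, replace the bolus with a sustained leak from a microinjection needle. Start with 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl. Verify that bulk pH holds and that flow does not push cells.
3. Record at 30 frames per second, from five seconds before insertion to 10–30 seconds after. Expect wild type to clear in roughly ten seconds, though your species may differ. A motile, nonchemotactic control should stay evenly spread.
4. Subtract background, project 0.2-second blocks and count elongated tracks. Plot 100 × count / mean count before insertion. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
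5. Include combined deletions. A single mutant that escapes normally may have a backup receptor, and one that escapes faster may lack a modulator.
6. Add an attractant that your medium lacks to the acid. Responsive cells should collect outside a clear zone, while specifically acid-blind cells should reach the tip.
7. Dilute the acid to compare thresholds at a fixed clearance radius, such as 60 µm, remembering that cells see less than the needle concentration. Try other acids and concentrated buffers above and below the medium's pH, since attraction to base may use different receptors.

For now, write that the receptor is required for banding after bulk acid addition, with gradient sensing unresolved. The assays are known to disagree in one other species, where acidification is the likely but unproven cause, so compare both in yours. Even a lost immediate response would not prove direct proton detection.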